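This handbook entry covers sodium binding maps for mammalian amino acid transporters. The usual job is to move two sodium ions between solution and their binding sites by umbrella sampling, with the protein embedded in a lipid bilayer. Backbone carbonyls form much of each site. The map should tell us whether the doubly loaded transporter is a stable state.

Each map is assembled from mean forces in short windows, so it inherits whichever side-chain rotamers those windows visit. In CLC-ec1 (CHARMM36, E148 protonated and outside the pore), the rotamer of the backbone ligand F357 determines whether a two-ion minimum appears. Your transporter needs its own test.

1. Plot the side-chain torsions of every backbone ligand in each window. Frequent flips everywhere mean they are already averaged.
2. Otherwise, restart windows from each rotamer with the torsion free. Cover double loading, the reference state, entry and exit, because agreement clears only the windows tested.
3. Repeat one start with fresh velocities to measure noise.
4. Compare mean forces on the ions. A larger gap between rotamers than between repeats shows incomplete sampling, without settling stability.
5. If you find that gap, compute a restrained map per rotamer and a torsional profile per occupancy, to see how each affects the other.
6. Then try biasing the torsion and ions together, since stability requires proper rotamer weights. Converge from each rotamer, integrate out the torsion, and report that map.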